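Dear colleague,

You might conclude that synuclein deposits seldom accompany cell death if you counted only those bearing the usual phosphate mark. Yet in mice with fluorescently tagged synuclein, some deposits lack that mark, for unknown reasons, and these often sit in dying cells.

Likewise, after prolonged genetic cell killing in fly larvae, a stress reporter seems to respond only in survivors. A shorter pulse with some recovery reveals it in dying cells too, so advanced death probably depletes it. Both readouts overlook the cells in deepest trouble, which brings me to your project.

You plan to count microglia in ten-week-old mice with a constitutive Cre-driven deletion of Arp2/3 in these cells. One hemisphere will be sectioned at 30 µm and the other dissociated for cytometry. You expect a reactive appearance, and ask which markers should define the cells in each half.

Whichever you choose must survive the very change you are studying. CD11b is the conventional choice, but like the phosphate mark and the reporter, it can fade in the most altered cells. You could mistake their invisibility for depletion. Unlike the fly workers, you have no pulse to shorten, so you need another identifier.

After developmental Arp2/3 loss, microglia can look reactive yet stay CD45-low, dividing into CD11b-high and markedly CD11b-low populations. This is unexplained, and in sections most may lack detectable CD11b. Validate IBA1 against nuclear PU.1 in mutants and Cre-only controls, then score CD11b within that reference population. For cytometry, assume no CD45 rise. Start from live, single CD45-positive cells, exclude lymphocytes, monocytes and neutrophils, and count the CD45-low band across its whole CD11b range.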